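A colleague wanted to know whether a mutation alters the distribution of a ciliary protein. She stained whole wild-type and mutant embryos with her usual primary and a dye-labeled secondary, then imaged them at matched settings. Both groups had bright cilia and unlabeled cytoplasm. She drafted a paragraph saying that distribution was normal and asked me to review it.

The essential step is to make the cytoplasmic pool visible in wild type before comparing genotypes. Her stain could not register a loss there, and impaired transport may still supply enough protein to light up cilia.

I recommended tyramide amplification. After the primary, she should wash, postfix and reblock, then apply biotinylated secondary (1:250) overnight at 4°C. Next come avidin and biotinylated peroxidase (premixed, each 1:100, azide-free) for 25 minutes and fluorescent tyramide (1:50) for 20 minutes, with washes between reagents and cold Tris-saline-Tween to stop.

She should adjust conditions on wild type until cytoplasm exceeds background without the reaction plateauing, then develop all embryos alike. Because background rises too, she needs target-deficient and no-primary controls.

Her original stain remains useful for scoring cilia, and running it in parallel will show whether amplification helps, which is not established for every protein. The amplified signal is nonlinear and supports only relative comparisons. For now, her paragraph can say only that the protein reaches cilia.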